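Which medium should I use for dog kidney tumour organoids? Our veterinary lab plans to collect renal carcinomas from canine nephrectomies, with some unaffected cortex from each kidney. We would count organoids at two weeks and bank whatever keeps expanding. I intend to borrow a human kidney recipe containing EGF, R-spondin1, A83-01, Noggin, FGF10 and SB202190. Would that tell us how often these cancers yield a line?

Best answer: Counts alone won't, because that recipe also grows normal kidney. In common adult human renal cell carcinomas, organoids nearly always need EGF but form without R-spondin1 or A83-01, while normal kidney organoids grow less when either is missing. Adding those two costs money and risks helping the wrong cells.

Since yours is another species, work out its requirements on the first few kidneys. Plate tumour and cortex separately, each in the full recipe and in versions lacking one factor at a time. Compare counts and morphology after two weeks. Don't skip the cortex, as only that comparison shows whether an omission is selective. Then combine the omissions the tumour tolerates and follow it for several passages.

Also identify a mutation or copy number change in each original tumour, and compare its level in culture at passage two or three. If it fades, suspect normal overgrowth and try purer tissue first.

If the dog tumours behave like human ones, bank them with EGF and without R-spondin1 or A83-01. If they falter without a factor, keep that one in.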